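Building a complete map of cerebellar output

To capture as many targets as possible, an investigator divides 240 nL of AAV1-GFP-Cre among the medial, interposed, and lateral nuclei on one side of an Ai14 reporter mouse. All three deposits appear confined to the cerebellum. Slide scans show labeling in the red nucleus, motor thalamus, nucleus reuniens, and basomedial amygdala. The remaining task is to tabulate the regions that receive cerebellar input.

Apparently confined cerebellar injections can still infect parabrachial neurons, probably through flow along the superior cerebellar peduncle. These neurons label their own targets, including reuniens and the amygdala. Before tabulating, examine the entire ipsilateral parabrachial nucleus at the settings used for the injection core and ventrolateral thalamus. Nuclear GFP approaching core intensity suggests infection, while dim, thalamus-like GFP suggests transsynaptic labeling. Omit brains with substantial infection or strongly labeled parabrachial pathways. Because these criteria rest on scant evidence, enter reuniens and amygdala as unresolved pending independent confirmation, such as retrograde tracing.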